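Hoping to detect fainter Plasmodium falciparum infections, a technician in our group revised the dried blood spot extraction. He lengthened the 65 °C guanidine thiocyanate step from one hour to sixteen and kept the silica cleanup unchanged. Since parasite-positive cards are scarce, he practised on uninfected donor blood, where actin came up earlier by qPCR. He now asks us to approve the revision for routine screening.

We should decline, because he measured the wrong DNA. Such long heating can improve human yield while making scarce Plasmodium DNA undetectable. Keep one hour, or two for long amplicons, and purify promptly. The supporting evidence is narrow, so he can check by running both versions on at least three low-density infected spots, with duplicate 18S reactions. If amplification is efficient, relative recovery is about 2^(original Ct − revised Ct), so five cycles later means roughly thirtyfold less. Only the parasite result should decide approval.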